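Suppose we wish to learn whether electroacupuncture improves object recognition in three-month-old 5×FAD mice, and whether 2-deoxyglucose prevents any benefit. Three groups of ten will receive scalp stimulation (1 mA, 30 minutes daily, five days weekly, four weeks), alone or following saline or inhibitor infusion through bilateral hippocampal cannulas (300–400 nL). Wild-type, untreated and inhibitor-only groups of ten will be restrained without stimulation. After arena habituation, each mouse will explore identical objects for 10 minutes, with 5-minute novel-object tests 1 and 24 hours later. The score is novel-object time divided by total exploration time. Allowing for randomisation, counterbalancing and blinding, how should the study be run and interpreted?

Consider the mouse's day. It is picked up, perhaps infused, held for half an hour and returned to its cage. Your unstimulated groups share the restraint, but a freshly released mouse is aroused and inclined to groom, and one recently given 2-deoxyglucose still has impaired hippocampal glycolysis. Training it then would mix acute effects with those of four weeks' treatment. I would infuse at a fixed interval before each stimulation, handle everyone alike, and begin training a day or two after the final session.

In the arena, a mouse affected by its genotype, implant or treatment might move less. However, one that spends 14 of 20 exploratory seconds on the novel object scores the same as one that spends 28 of 40. Activity would have to fall enough to impair learning or leave only a few sniffs to score. That is unlikely in recovered animals, and marked 5×FAD motor deficits come months later. Record distance and exploration time, and preset a minimum, such as 20 seconds during training.

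By the next day, the mouse has already met the one-hour novel object, so give it a new one at 24 hours. That test measures retention of a familiar object encountered twice, equally in all groups.

With those details, run the study as planned. Compare each group with chance, 0.5, and untreated 5×FAD with wild type, since any deficit may be mild at three months. Stimulated mice scoring above untreated mice indicates benefit, which you can call rescue if a deficit exists. Stimulation plus saline should retain that benefit, and a directly tested reduction with stimulation plus inhibitor indicates that 2-deoxyglucose opposes it. If inhibitor-only mice resemble untreated mice and remain above chance, that supports a requirement for hippocampal glucose metabolism. If they also decline, or both sit at chance, general memory impairment remains an alternative.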